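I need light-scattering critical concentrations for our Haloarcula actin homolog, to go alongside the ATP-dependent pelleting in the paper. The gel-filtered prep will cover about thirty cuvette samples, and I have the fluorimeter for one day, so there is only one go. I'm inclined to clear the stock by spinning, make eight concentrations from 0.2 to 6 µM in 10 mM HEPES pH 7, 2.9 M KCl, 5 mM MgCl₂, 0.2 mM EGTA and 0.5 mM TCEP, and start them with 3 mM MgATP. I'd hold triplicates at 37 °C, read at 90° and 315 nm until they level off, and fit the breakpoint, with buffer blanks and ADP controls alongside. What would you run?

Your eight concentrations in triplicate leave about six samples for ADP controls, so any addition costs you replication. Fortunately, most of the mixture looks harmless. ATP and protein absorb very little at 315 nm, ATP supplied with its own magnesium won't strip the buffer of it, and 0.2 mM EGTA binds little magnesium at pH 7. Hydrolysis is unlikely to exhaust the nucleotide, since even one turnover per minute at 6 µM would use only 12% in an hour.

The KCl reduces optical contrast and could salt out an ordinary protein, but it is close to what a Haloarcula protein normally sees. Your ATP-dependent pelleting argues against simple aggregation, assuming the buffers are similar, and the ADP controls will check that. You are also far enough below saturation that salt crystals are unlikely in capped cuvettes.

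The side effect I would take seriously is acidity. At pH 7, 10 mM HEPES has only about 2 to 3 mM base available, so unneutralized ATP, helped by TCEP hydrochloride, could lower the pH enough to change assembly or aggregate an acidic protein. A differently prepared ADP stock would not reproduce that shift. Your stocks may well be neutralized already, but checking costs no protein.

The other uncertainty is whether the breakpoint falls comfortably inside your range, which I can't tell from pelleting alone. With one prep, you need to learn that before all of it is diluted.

That first test should also ask whether even the top concentration gives a signal, since sedimenting and scattering are different properties. A haloarchaeal actin that pellets can stay optically silent in molar KCl, yet scatter clearly with a crowder. This comes from limited experimental evidence and cannot be worked out from the recipe, and it may not hold for every homolog.

Beforehand, make protein-free mixtures with and without 17.6% PEG 8000, confirming that they stay at pH 7 with each nucleotide and grow no salt crystals. First thing on the day, try 6 µM protein in both, each with ATP and with ADP, for three hours at 37 °C. Omit PEG if plain buffer works. Otherwise use a PEG level that clearly separates ATP from ADP.

Run one concentration series to plateau in the chosen mixture, allowing about three hours, then place the remaining samples and ADP controls around its bend. Fit against matched blanks, and call the threshold apparent, because crowding may move it.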